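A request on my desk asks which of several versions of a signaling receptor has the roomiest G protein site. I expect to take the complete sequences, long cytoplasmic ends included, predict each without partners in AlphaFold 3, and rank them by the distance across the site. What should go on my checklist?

Distances won't tell me whether the site is empty. AlphaFold 3 frequently parks human PAR1's disordered tail there when that receptor is alone. Mine may or may not follow suit, but if it does, I could be ranking filled cavities.

I'll inspect about 25 models per version. If tails enter, I'll first try predicting again with the same seeds, cutting after helix 8, just past the last membrane span. If any width distribution shifts, I'll report it and rank every version using that same cut.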